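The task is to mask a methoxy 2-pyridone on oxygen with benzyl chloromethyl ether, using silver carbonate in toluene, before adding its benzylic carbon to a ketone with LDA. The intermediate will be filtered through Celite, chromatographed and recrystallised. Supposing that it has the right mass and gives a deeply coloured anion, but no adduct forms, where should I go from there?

Silver carried into the lithiation is the tempting culprit, but it should hardly survive three purifications. I'm more doubtful about treating all halides as one class. A preference between two nucleophilic atoms belongs to a particular way of reacting, and may vanish with an electrophile that reacts otherwise. Despite the benzyl in its name, mine is a chloromethyl ether. I might have purified the N-isomer beautifully, and be about to abandon a sound addition.

I know that chloromethyl ethyl ether can reverse the silver rule on methoxy pyridones, giving only N-protection, perhaps because of its oxocarbenium character. Less polar solvents lean the same way, and the product can show the anion colour yet fail with a ketone. Extending this to my reagent is a suspicion that HMBC should settle, since a methylene on nitrogen should correlate with both flanking ring carbons.

If it does, I'll leave the lithiation alone and repeat the protection without silver. I'll start at 0.3 M in dry DMF, with 2 equivalents of DIPEA and 3 of chloride, handled as a carcinogen, for 3 hours at room temperature. The ethyl reagent can give about 4:1 O:N that way, but I'll measure my own crude ratio, isolate the O-ether and retest the addition on a small portion.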